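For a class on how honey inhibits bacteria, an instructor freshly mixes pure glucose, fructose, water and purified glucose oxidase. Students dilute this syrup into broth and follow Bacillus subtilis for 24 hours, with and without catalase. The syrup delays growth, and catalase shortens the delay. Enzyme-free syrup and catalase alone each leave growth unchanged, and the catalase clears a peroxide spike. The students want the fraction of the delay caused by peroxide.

Let D be the extra time needed to reach 10% of the untreated maximum blank-corrected optical density, relative to broth with the same catalase treatment. Assuming delays add, D(syrup) − D(syrup + catalase) = H + R, where H is the peroxide delay and R is any methylglyoxal inhibition that catalase relieves. In manuka honey, R can matter and must be measured with matched methylglyoxal controls. This fresh recipe includes no methylglyoxal, so R = 0 and plain subtraction holds. For wells that reach the threshold, the peroxide fraction is [D(syrup) − D(syrup + catalase)]/D(syrup).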